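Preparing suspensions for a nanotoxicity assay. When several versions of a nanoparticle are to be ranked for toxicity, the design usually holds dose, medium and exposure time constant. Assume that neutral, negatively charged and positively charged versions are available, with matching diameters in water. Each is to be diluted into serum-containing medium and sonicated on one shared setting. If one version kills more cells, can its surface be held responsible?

That conclusion requires the versions to reach the cells in comparable states of dispersion, and sonication can itself make them unequal. Magsphere's aminated polystyrene beads of about 50 nm provide the example. At 1 mg/mL in RPMI 1640 with 5% fetal bovine serum, they are mostly single after vortexing but aggregate in a cup-horn sonicator. The supplier's plain and carboxylated beads withstand the treatment. For that aminated product in that medium, use only a vortex mixer and prepare the dose at the last moment.

How widely this extends to other particles, media and sonicators remains an open question. Abandoning sonication everywhere would risk leaving existing clumps unbroken, so select the preparation by measurement.

Begin with a single fresh suspension of each particle in the actual exposure medium. Separate it into two aliquots, one for vortexing and one for sonication, and process particle-free medium in both ways as well. Analyze all four promptly by dynamic light scattering. An acceptable aliquot has one principal peak near the particle's own size and a polydispersity index no higher than about 0.2. This index expresses how widely sizes vary. Serum proteins can produce minor peaks and modestly enlarge the apparent diameter.

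Four outcomes are possible. Broadening or larger peaks confined to the sonicated aliquot mean that sonication should be omitted. Two good aliquots favor vortexing, the milder treatment. A better result after sonication justifies keeping it. Two poor aliquots call for examining the stock, the medium and the concentration.

Next, establish by electron microscopy that the chosen preparation consists mainly of individual particles. Finally, repeat the scattering measurement after the full exposure time, since a good start need not last. Even when vortexed, the aminated beads described above develop aggregates over 24 hours at 37°C. Interpret late toxicity in light of any such change, and run the assay with each version prepared in the gentlest way that disperses it well.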